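A microbiologist would naturally assume that if deleting a gene for pyoverdine stops a bacterium inhibiting its neighbours, this iron scavenger is the inhibitor. Yet the deletion can also eliminate another antimicrobial activity, possibly because the two share machinery.

Immunologists irradiate mice and replace their marrow to locate where a gene acts. In hosts lacking the enzyme iNOS, this can also stop lymph nodes gathering lymphocytes, possibly through poor vessel dilation. Too few arrivals then look like too little cell division.

The mechanisms differ, but each procedure breaks something extra, and the breakage is read as the answer.

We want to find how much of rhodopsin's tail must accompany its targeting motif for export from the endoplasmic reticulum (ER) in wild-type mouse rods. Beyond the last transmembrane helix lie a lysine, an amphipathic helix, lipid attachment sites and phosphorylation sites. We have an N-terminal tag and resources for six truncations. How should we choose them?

Any large cut here removes several functions at once, so match the parts first.

| Intervention | Extra loss | Mistaken reading |
|---|---|---|
| Gene deletion | Second antimicrobial activity | Pyoverdine is the inhibitor |
| Marrow replacement | Recruitment | Proliferation needs iNOS |
| Flush truncation | Flanking lysine | Export needs most of the tail |

The lysine probably anchors the transmembrane helix, and without it even a working motif leaves rhodopsin in the ER. The analogies cannot tell you that lysine and motif are needed together, or that their rescue is partial. Those are facts about this receptor when cut flush; with its amphipathic helix and lipid anchor kept, it can leave the ER without the motif.

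Spend four constructs on the bare truncation, motif alone, lysine alone and both. For the fifth, pair the motif with a neutral residue to test spacing against charge. Use the sixth to add the amphipathic helix and lipid anchor, crediting them only with improvement beyond lysine plus motif.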